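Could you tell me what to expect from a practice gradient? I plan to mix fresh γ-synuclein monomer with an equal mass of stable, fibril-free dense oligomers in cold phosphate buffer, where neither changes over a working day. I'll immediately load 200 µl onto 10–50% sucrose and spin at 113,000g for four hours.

You'll be naming species by where they settle, which misleads whenever two of them settle together. In finished aggregation reactions, dense oligomers can share the 50% layer with fibrils and inflate the fibril estimate. Such samples need their fibrils pelleted and quantified first, at 100,000g for 30 minutes in plain buffer, which leaves the oligomers in the supernatant.

That confusion requires fibrils as a possible occupant of the layer, however, and your mixture starts without them and won't form any during the run. Load it directly and quantify every fraction by SDS-PAGE. Expect roughly half the protein at 10% sucrose or less and half around 40–50%, and call these monomer and oligomer respectively.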